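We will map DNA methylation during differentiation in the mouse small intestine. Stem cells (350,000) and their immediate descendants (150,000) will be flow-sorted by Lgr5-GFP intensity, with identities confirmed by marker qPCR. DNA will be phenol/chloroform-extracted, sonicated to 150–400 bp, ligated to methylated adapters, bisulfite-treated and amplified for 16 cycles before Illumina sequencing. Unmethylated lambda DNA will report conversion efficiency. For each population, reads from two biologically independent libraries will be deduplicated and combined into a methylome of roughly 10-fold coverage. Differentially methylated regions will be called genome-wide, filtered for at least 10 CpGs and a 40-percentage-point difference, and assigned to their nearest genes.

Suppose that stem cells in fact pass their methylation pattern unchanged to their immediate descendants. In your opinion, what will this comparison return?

With identical true methylomes, any called region must come from sampling or from a technical difference between the populations. Ten CpGs at 10-fold coverage supply about 100 observations per methylome. If these are independent, the standard error of a difference is roughly 7 percentage points at 50% methylation and 4 points at 90%, so a 40-point difference requires well over five standard errors. Neighbouring CpGs on one molecule are correlated, however, which weakens this protection in short, thinly covered regions with mixed alleles, such as imprinted loci. A few could pass in a genome-wide search. Most CpG-dense regions are almost uniformly unmethylated or methylated, while ten CpGs in sparse sequence span several independent fragments.

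The main difference besides cell identity is input, roughly 2 µg of DNA against 0.9 µg before losses. The descendant libraries may therefore be less complex after bisulfite treatment and 16 cycles. Because the 10-fold coverage is reached after deduplication, repeated copies will not pose as independent evidence. Amplification preference for methylated fragments should act in the same direction in both populations, and a roughly twofold input difference is unlikely to leave a residual approaching 40 points.

Conversion also need not cancel exactly between preparations. A realistic mismatch is about one percentage point, though, and lambda would expose a failure large enough to matter.

The comparison should return two nearly identical methylomes and an empty or nearly empty list of differentially methylated regions. Individual CpGs will scatter visibly, but the regional filters will remove almost all of that noise. Any stray calls should cluster near the thresholds, rest on few molecules and reproduce poorly between the independent libraries, and their nearest genes would carry no biological meaning.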